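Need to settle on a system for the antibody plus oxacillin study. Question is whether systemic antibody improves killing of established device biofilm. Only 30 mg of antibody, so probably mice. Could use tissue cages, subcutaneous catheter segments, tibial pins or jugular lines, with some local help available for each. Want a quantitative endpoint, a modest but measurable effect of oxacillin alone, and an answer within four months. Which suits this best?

I would use subcutaneous catheter segments in mice. They give direct CFU counts, need only simple surgery, and leave time for a pilot and two experiments within four months.

- Use a methicillin-susceptible strain confirmed to express your target in biofilm. Implant two precolonized 1 cm polyurethane pieces per mouse. Keep the mice immunocompetent.
- Split the pieces lengthwise before inoculation and place them with the opened lumen facing down against the tissue, checking that none has flipped before closing. Intact tubes have no flow and plug with tissue and immune cells, which may keep oxacillin and antibody from the luminal biofilm and hide a real effect. Your result will then apply to biofilm exposed to tissue, and won't show clearance of a closed device.
- Pilot oxacillin alone, starting 48 to 72 hours after implantation. Try 100 and 200 mg/kg subcutaneously every six to eight hours for four or five days, since it clears quickly, and aim for a 0.5 to one log reduction.
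- Run four arms: isotype control, antibody, oxacillin plus isotype, and oxacillin plus antibody. Add a few mice harvested at treatment start to demonstrate actual killing.
- Use about 12 mice per arm, which detects one log at an SD of 0.8. Sonicate and plate the pieces, average log counts per mouse, and make the two oxacillin arms your primary comparison. Culture the surrounding tissue separately.

A single 15 mg/kg intraperitoneal dose, given as oxacillin starts, takes about 0.375 mg per 25 g mouse. Two antibody arms therefore need 9 mg, so you can repeat the study and still have 12 mg for losses and exposure checks. Order the isotype control now, and with S. aureus, check whether protein A binds your antibody's Fc, as that can blunt its activity.

Jugular lines are better if the intended use is bloodstream catheter infection or you expect poor tissue penetration, but patency problems and animal losses threaten your deadline. Tissue cages allow repeated sampling, although the fluid mainly reports planktonic bacteria and beta-lactams often do little there. Tibial pins make sense for an orthopaedic indication, at the cost of longer treatment.

If the pilot shows no oxacillin effect, start at 24 hours or dose more often before committing any antibody.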